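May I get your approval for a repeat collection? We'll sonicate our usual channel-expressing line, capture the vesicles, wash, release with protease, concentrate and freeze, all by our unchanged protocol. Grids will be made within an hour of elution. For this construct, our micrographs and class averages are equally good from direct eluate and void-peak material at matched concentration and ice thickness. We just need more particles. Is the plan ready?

Deterioration during storage would be the common concern, but you are freezing within the hour.

Going straight from an affinity resin to an imaging experiment does catch my eye. Small companions of a large target can survive washing and collectively dull the picture. That is probably why some cell-derived vesicle preparations give poor contrast until they have been through a sizing column. For this to hurt, though, enough of that material must be present to make the images worse.

Your own matched images show that it isn't. They cover the same construct and procedure, and they measure the very thing you care about, which is exactly the condition for omitting the column. Go ahead: concentrate to about 30 µl, keep the sample on ice, and freeze with your established support and blot time.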